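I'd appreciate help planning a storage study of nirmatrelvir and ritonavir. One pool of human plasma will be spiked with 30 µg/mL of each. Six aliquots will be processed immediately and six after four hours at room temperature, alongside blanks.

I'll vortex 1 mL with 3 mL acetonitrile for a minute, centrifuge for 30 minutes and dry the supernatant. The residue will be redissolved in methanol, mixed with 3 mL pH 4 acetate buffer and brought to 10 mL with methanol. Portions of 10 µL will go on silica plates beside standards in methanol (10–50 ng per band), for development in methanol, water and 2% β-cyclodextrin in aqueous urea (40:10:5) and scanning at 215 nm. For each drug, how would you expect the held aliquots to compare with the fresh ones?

I picture each molecule spending four hours in near-neutral or slightly alkaline plasma, with ritonavir mostly bound to protein and nirmatrelvir partly bound. Their main metabolic route, CYP3A oxidation, is absent here. Hydrolysis is conceivable, but ritonavir's carbamate and nirmatrelvir's amides and nitrile react slowly under such mild conditions, and neither drug offers plasma esterases a simple ester. Losing 15% would require a half-life of about 17 hours, much shorter than I'd expect for either.

Next, acetonitrile unfolds the proteins and releases the drugs into a solvent that dissolves both well at this concentration. I wonder whether some stays in the pellet. A little will, but the binding is reversible and equilibrates quickly, so fresh and held aliquots should lose the same fraction. Gentle drying and a short stay in methanolic acetate buffer should leave both intact. The tenfold dilution gives 3 µg/mL, so each 10 µL portion carries 30 ng at full recovery, in the middle of the standards.

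On the plate, I also consider residual plasma components, since many absorb at 215 nm and the methanol standards contain none. A constant background could shift the absolute amounts, but it would have to be large to conceal degradation. Even background equal to a quarter of the drug signal would only make a 20% loss look like 16%. Interference on that scale would show at the drug positions in the plasma blanks, and I see little reason for it to change in four hours.

I therefore expect the held aliquots to match the fresh ones for both nirmatrelvir and ritonavir, at about 100% of the fresh response within assay scatter and inside the usual 85–115% limits. Both sets should read near 30 ng per band, equivalent to 30 µg/mL in plasma, or similarly below that if extraction is incomplete.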